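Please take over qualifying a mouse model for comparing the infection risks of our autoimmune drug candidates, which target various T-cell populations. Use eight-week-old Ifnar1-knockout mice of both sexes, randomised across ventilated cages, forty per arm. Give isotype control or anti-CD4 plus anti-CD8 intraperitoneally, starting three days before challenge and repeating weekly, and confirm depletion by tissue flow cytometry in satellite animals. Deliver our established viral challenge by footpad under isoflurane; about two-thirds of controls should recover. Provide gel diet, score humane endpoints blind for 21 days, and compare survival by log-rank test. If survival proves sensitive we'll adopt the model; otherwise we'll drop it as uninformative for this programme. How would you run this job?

With about two-thirds of controls recovering, there is room to see survival worsen, and forty mice per arm should reveal a large effect. Incomplete depletion does not worry me much, since dosing precedes challenge, continues weekly and is checked in tissues. Gel diet should limit endpoints caused simply by dehydration. Losing type I interferon signalling could make infection overwhelming before T cells matter, but the expected recovery rate argues against that.

What concerns me more is the meaning of unchanged survival. T cells can both clear virus and cause the injury that brings an animal to its endpoint. In Ifnar1 knockouts, virus can spread widely, and CD8 cells attacking infected tissue may drive paralysis or systemic disease, while CD4 cells support protective antibody. Removing both could reduce protection and immune injury together, leaving survival similar despite much poorer viral control, though some labs find this offsetting effect and others do not. The virus is not named, so I cannot tell how strongly this applies.

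That matters because the candidates target different T-cell populations. A drug that removes help while sparing damaging effectors could be dangerous in a model where combined depletion looks neutral. Flow cytometry would confirm that the cells were gone without revealing this cancellation, and the decision rule would then discard a useful model. Even a clear fall in survival would not show that it distinguishes between subsets. Survival to day 21 could also conceal persistent infection, which is itself a risk the programme needs to detect.

I would run the study with two changes. I would add CD4-only and CD8-only depletion arms, and I would measure viral burden in blood and target organs in challenged satellites and day-21 survivors, dropping the model only if neither survival nor burden responds in any depletion arm. I am fairly confident that the original design risks a false rejection, though less sure that cancellation will occur with this virus.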